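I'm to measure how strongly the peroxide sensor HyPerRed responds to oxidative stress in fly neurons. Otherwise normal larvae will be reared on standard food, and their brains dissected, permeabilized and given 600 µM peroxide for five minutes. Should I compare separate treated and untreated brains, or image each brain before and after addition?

Most people would worry about penetration, but the tissue is permeabilized.

What catches my eye is that I'm stressing cells that supply their own reporter. Treatments can undermine that supply, as when lengthy proteasome inhibition unexpectedly depletes an introduced gene's RNA and hence its protein. In flies, prolonged impairment of antioxidant metabolism can darken HyPerRed, so that stressed neurons seem low in peroxide.

That problem, though, needs a history of disturbed metabolism lasting days or weeks. These larvae have none. Their sensor is made in normal tissue, and meets the oxidant only for the few minutes of an ordinary response measurement.

I'll take the usual paired approach, since it cancels differences in expression between brains. I'll record a baseline, add peroxide with the settings unchanged, and express each brain's background-subtracted rise relative to its own starting fluorescence.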